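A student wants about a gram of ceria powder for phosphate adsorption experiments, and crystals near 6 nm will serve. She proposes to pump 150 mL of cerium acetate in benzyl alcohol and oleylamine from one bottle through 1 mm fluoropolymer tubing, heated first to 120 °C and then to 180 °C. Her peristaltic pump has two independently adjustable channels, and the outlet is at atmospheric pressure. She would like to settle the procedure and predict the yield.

**Question 1. What should she change before starting?**

She should pump water through the second channel. This cerium acetate mixture clogs heated tubing when it travels alone, and it keeps flowing when water is fed with it. Ruling water out because the reactor is above 100 °C would cost her a working method, since the water does boil and the tube still stays open. The water divides the feed into droplets. Whether that is sufficient, or steam pressure between the droplets also helps, is unsettled.

**Question 2. How should she carry out the run?**

She dries cerium(III) acetate hydrate at 130 °C for 10 min, then stirs 7.0 mmol with 105 mL of benzyl alcohol and 45 mL of oleylamine at room temperature. She lays out 3 m of tubing at 120 °C, 3 m at 180 °C and a final 3 m at room temperature. Because hot liquid can spurt, she fastens the outlet in a vented receiver behind a shield in a fume hood.

She then pumps precursor at 2 mL/min and water at 1.5 mL/min into an unheated T-fitting ahead of the first hot section. Afterward, she washes the particles three times with ethanol and cyclohexane and dries them under vacuum at room temperature.

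**Question 3. Will one run give her enough?**

It will. Her 150 mL is within the roughly 200 mL for which the procedure works, and it takes 75 min to pump. At about 16 mg per minute, she can expect around 1.2 g of powder made of single crystals about 6 nm across. Water, organics and carbonate make up about a fifth of that weight, leaving just under 1 g of oxide. She should make one run with water and use thermogravimetry, which measures weight loss on heating, to express adsorption per gram of actual ceria.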